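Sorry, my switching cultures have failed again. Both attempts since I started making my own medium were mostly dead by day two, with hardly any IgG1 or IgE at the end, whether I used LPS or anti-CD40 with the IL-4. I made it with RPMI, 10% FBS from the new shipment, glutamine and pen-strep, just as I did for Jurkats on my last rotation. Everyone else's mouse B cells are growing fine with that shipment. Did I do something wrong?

Your recipe is missing 2-mercaptoethanol, and that is very likely the whole problem. Jurkats grow happily without it, so it's an easy thing to miss. Primary mouse B cells take up cystine poorly and need the reducing agent to maintain their glutathione. Without it they die early whichever stimulus you use, and few divide enough to switch.

Add it to 50 to 55 µM final. That is 0.5 mL of the common 55 mM culture stock per 500 mL of medium. If you only have the neat liquid, which is 14.3 M, dilute 35 µL into 10 mL of PBS in the fume hood, filter sterilize, and use that at 1:1,000. It loses activity in stored medium, so I'd add it on the day you set up. Most B cell recipes also include 10 mM HEPES, 1 mM sodium pyruvate and 1× nonessential amino acids, so compare yours with a labmate's. There's no reason to change the FBS, since it works for everyone else.

Next time, split one cell preparation between your current medium, your medium with 2-mercaptoethanol, and a colleague's working medium. Plate at about 2 × 10^5 cells per mL with your lab's usual stimuli, and check viability before you start. By day two, healthy cultures should contain large blasts and obvious clumps. Stain on day four, expecting much more IgG1 than IgE.

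If the supplement rescues them, you can keep using your bottle. If only your colleague's medium works, remake yours with their components and borrow some in the meantime. If all three die, have someone go through the isolation and stimulus dilutions with you, especially the red cell lysis time. I expect the supplement alone will fix it, though.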